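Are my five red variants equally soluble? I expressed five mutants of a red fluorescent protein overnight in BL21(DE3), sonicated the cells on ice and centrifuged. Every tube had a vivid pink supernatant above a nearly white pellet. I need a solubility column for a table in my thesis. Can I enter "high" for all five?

Pink supernatants arise both from dissolved protein and from fluorescent aggregates that sonication has dispersed, so yours could conceal poorly soluble mutants. Skip the sonicator and rock fresh cells in the mild detergent reagent B-PER, 4 mL per gram, for 15 minutes at room temperature. Spin above 20,000 × g for 10 minutes, and resuspend the pellet to the same volume. Report supernatant fluorescence divided by supernatant plus pellet fluorescence, after subtracting background. Labs have had mixed results with this, so compare both treatments on split cultures, with mEGFP to confirm lysis.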